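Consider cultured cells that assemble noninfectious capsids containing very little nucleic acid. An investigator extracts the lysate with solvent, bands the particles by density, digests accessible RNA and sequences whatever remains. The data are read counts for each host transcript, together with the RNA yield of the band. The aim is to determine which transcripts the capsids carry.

For transcript i, the band contains an amount Cᵢ + Bᵢ, where Cᵢ is capsid-associated and Bᵢ survives purification independently of capsids. In nearly empty shells, Bᵢ can dominate, so a high count does not establish cargo.

Estimating Bᵢ requires setting Cᵢ to zero while preserving everything else. Because background depends on cell input, handling and density, this means processing equally many capsid-free cells identically and collecting the same gradient position.

Let C and B be the totals over all RNAs. Sequencing reports counts per million (CPM), so:

Particle CPM = 10⁶ × (Cᵢ + Bᵢ)/(C + B)

Mock CPM = 10⁶ × Bᵢ/B

Enrichment = particle CPM/mock CPM = (1 + Cᵢ/Bᵢ) × B/(C + B)

Pure background thus has an expected ratio of at most one, whatever its abundance. Test replicated counts, starting with eightfold enrichment and adjusted p below 0.01.

The final factor can mask real cargo, so compare amounts by RT-qPCR on equal fraction volumes. The derivation also assumes that making capsids leaves background unchanged, so check total cellular RNA for induction. Finally, association does not prove enclosure, which requires testing nuclease sensitivity after disrupting both fractions.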